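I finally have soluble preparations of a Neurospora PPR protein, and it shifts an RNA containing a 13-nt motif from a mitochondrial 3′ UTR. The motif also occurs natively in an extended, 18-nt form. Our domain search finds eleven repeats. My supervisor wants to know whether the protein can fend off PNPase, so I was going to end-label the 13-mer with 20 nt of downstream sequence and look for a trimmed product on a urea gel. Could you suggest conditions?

The RNA design needs attention before the conditions do. Those 20 nt let PNPase get going, after which it may dislodge your protein and consume the motif. Even a tail of around 8 nt can allow this, so an empty lane would tell you little.

**Substrate.** End the RNA at the last nucleotide of the site, or one beyond it, with a 3′ hydroxyl. Keep 0–2 nt upstream and label the 5′ end. Use the whole 18-nt form. PPR proteins read about one nucleotide per repeat, but searches can overlook fungal repeats, so eleven may be an undercount.

**Reaction.** Begin by leaving trace RNA with about 1 µg protein in 15 µL for 20 minutes on ice. Add 0.2 µg PNPase and incubate at 25°C for 30 minutes in 2 mM magnesium and 2 mM phosphate. Then run your urea gel.

**Readout.** Measure the full-length band as a fraction of that in a protein-only lane, which accounts for contaminating nucleases. You should expect no trimmed product, and protection may be incomplete.

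**Controls.** With no change in size, your case for specificity depends on three things. The RNA must be digested with BSA in place of your protein, survival must climb with protein dose, and a nonbinder of similar length and composition must go unprotected. If protection fails, check by gel shift that this same short RNA binds.

**Boundary.** For a trimmed product that marks the protein's edge, try yeast Dis3 on a second RNA with about 9 nt before the site and 12 nt after it. Expect the upstream flank plus the site plus 3–5 nt, which here is 30–32 nt.

Displacement is an inference from one yeast protein, and experience elsewhere is mixed. Some tight binders do stop PNPase on tailed RNA, so add a tailed version of your 18-mer to find out whether yours does.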